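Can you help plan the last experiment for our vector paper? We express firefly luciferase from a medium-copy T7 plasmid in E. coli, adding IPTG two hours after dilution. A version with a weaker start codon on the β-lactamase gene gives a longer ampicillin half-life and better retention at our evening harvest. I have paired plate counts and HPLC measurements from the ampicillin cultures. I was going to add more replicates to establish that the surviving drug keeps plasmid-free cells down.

Spend those flasks on cultures without ampicillin. Even a much longer half-life can leave most of induction unselected. My leading hypothesis is that making less β-lactamase eases the load on carriers, however small that load seems beside luciferase.

1. Set up eight replicated conditions: two plasmids, ampicillin present or absent, and IPTG present or absent.

2. Collect samples at induction, three and six hours later, and overnight.

3. Find an agar dose that kills untransformed cells while fully recovering both strains. Score retention as the selective count over the nonselective count.

4. Calculate new minus original retention for each condition. Matching gains with and without ampicillin rule out longer selection as the explanation. A smaller gain without it supports a contribution from selection.

5. Read directly from your HPLC time course when the drug falls below the host's minimum inhibitory concentration, and compare that with when retention diverges.

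If the advantage persists without drug, describe reduced burden as likely but inferred. Expect delayed loss, possibly with no measurable improvement in growth or yield.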